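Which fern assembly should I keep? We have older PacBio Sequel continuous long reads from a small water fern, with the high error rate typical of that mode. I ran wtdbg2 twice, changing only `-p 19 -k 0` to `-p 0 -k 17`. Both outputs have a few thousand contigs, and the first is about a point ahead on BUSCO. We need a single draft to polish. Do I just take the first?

Taking the top score is customary, but totals hide which genes each run found. Your homopolymer-compressed and ordinary k-mers probably detect different overlaps among noisy reads, so the loser may fill the winner's gaps. Compare complete BUSCO identifiers and align the drafts. If the second adds genes or joins, run quickmerge with the first as query. Keep the merge if, at equal polishing, it beats both on completeness and contiguity without inflating duplication or size. The limited evidence comes from Nanopore data, so that check matters for your PacBio reads.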